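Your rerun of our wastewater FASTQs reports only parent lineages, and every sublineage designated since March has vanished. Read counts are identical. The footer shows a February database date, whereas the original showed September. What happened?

Our rerun almost certainly used an older lineage database. February's version doesn't contain sublineages designated since March, so their signal was assigned to the parents. Your reads are fine, and I'm sorry for the confusion. Most likely, a fresh installation or container fell back on its bundled copy.

Please keep using the original results while we put this right.

1. We'll check the log to see which database file was loaded.
2. We'll rerun one sample with the September file and original settings, which should restore the sublineages. If it doesn't, we'll compare software versions and lineage collapsing options.
3. We'll then reissue the batch with the database version pinned.

If you've shared the rerun, tell recipients to disregard it, since it could be mistaken for a real shift in circulation.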